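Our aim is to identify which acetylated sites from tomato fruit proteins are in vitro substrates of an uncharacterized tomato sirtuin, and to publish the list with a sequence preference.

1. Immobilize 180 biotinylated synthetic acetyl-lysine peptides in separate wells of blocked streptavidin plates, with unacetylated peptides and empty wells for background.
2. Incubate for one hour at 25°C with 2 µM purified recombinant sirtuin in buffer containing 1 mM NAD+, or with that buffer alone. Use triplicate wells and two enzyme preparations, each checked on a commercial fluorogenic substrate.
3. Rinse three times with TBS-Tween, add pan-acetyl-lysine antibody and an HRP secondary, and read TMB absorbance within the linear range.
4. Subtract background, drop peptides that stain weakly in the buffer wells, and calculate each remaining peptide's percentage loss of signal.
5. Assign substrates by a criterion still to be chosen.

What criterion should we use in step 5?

The number coming out of step 4 measures lost antibody binding, so I need to know whether anything besides deacetylation could produce it. Poor antibody recognition is handled by dropping weak peptides, and saturation by reading in the linear range. NAD+ is in both arms, so its direct effects should cancel, as should peptide leaching during the hour.

The protein, however, is in only one arm. A sirtuin binds acetyl-lysine and its neighboring residues, covering just what the antibody needs to see. At 2 µM it is probably in large excess over the immobilized peptide, so it could occupy many sites without turning them over. Three rinses should remove weakly bound enzyme, but TBS-Tween is mild, and I would not count on it to clear slowly dissociating complexes or protein stuck to hydrophobic peptides. Such masking would depend on sequence, so it could yield a convincing motif that describes binding. A trace of protease in the preparation could also remove the epitope selectively.

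Triplicates and two preparations would probably reproduce either effect. The fluorogenic check supports the enzyme being active, but it cannot tell me why a particular well lost signal. I therefore doubt that any cutoff on the present comparison would justify calling a peptide a substrate, although many hits may be real.

Deacetylation by a sirtuin requires NAD+, whereas ordinary proteolysis and much peptide binding do not. That makes enzyme without NAD+ the more informative reference. It is imperfect, because the cofactor can itself strengthen binding, so some direct evidence of product is still needed.

I would add wells with 2 µM enzyme and no NAD+ for every peptide, and define substrates by the further loss of signal when NAD+ is present. Require that difference to pass a 5% false discovery rate and a preset minimum in both preparations. About 25% of the buffer signal is a reasonable minimum, though that figure is a judgment. Before publishing the list and motif, confirm the 42 dalton loss by mass spectrometry for about a dozen hits spanning the sequences and effect sizes.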